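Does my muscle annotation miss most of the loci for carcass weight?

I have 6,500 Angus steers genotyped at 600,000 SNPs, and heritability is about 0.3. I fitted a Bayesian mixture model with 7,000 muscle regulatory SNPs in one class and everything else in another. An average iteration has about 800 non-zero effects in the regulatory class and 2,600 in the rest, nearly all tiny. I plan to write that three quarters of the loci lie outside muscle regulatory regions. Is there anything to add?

Best answer: Hold that sentence until you know what your analysis returns when the annotation misses nothing.

A BayesRC-type model struggles to place tiny effects, and your remainder offers 593,000 possible stand-ins, many in linkage disequilibrium (LD) with regulatory SNPs. For a trait with thousands of causal variants, a complete annotation might lose a couple of hundred effects this way, or two to three thousand. Your 2,600 could be leakage, real missed signal or both. A believable total does not validate the split.

First, run several independent chains and tabulate mean counts for each class and mixture component. Matching chains only reassure you about convergence.

Next, calculate enrichment as (800/7,000)/(2,600/593,000), or about 26-fold. That is probably an underestimate.

Then do the decisive work. Generate phenotypes from your 6,500 steers' actual genotypes at heritability 0.3, keeping the same classes. Draw all causal variants from the regulatory class, then repeat with, say, 10%, 25%, 50% and 75% outside. Refit several replicates of each, and report all scenarios that give a table like yours. If the all-inside case is among them, your counts cannot demonstrate any missed loci, nor can they prove there are none. If only cases with outside causes match, you have support for missed signal.

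Treat variance the same way. Weight the three non-zero component counts by 0.0001, 0.001 and 0.01. Severe leakage can give a class with no causal variants a fifth to a third of the variance, but discount outside variance or counts only if your simulations justify it.

To find particular missed loci, sum inclusion probabilities in 50 kb windows and seek well-supported large effects in weak LD with the annotation. Finally, check validation accuracy against a fit without classes, since enrichment need not improve prediction.

My rough magnitudes come from idealised cattle simulations, so don't use them as corrections.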